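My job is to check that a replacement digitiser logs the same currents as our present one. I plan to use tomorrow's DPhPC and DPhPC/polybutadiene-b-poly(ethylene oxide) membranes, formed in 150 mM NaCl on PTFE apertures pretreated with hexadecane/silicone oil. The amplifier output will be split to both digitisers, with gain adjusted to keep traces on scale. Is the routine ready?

I notice two kinds of sample sharing a treatment. That can skew a ranking if the treatment suits only one of them, and here it well might. Hybrids with a short form of this polymer reportedly leak with hexadecane/silicone oil but seal with hexadecane alone, while pure DPhPC is content with either. If I were ranking insulation, I could unfairly mark the hybrid down.

For the leak to mislead me, however, it must affect the things I am comparing unequally. Those are the digitisers, and they receive the same signal at the same moment. Any extra current belongs in both files, and cannot create a disagreement between them.

I'll leave the pretreatment as planned, match the sampling rates, run the usual voltage steps, and plot one recording against the other to check slope and offset.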